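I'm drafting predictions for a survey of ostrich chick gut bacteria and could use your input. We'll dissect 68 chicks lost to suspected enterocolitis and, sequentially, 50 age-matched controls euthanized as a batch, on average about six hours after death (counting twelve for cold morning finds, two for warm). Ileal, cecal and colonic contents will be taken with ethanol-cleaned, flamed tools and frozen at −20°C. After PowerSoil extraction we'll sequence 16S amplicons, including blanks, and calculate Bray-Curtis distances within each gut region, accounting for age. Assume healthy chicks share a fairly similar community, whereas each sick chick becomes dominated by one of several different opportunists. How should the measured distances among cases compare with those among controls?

Bray-Curtis distance on proportions is one minus the abundance that two samples share. Healthy chicks with similar communities will share much of it, whereas sick chicks dominated by different opportunists will share little. As a rough illustration, two cases each 70% occupied by an organism nearly absent from the other must be about 0.7 or more apart.

Gut surveys ordinarily rely on fresh or promptly frozen material, so that the DNA represents the living animal's community. Carcasses meet that assumption imperfectly, because bacteria can keep growing as the body cools. To erase the predicted pattern, however, the same organisms would have to overtake the different dominant opportunists in most cases, or the controls would have to diverge just as dramatically. Over roughly two to twelve hours, either is unlikely. Dense cecal and colonic communities have limited room for further doublings, cooling slows growth, and DNA from recently dead bacteria still amplifies. Controls killed together and dissected sequentially also wait, so delay is not confined to cases. Modest shifts in individual taxa are plausible, and comparing cold with warm finds and early with late controls would show their scale.

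The method also relies on having enough bacterial DNA. Ileal contents are sparser and therefore more sensitive to reagent contamination, but gut contents should generally far exceed that background. The blanks will identify exceptions, and flamed tools and identical freezing and extraction give little reason to expect a large group-specific artefact.

Distances among cases should therefore be greater on average than those among controls in each gut region, after accounting for age. Case distances should also span a wider range, with high values between chicks dominated by different opportunists and lower values between those sharing one. An ordination should show a compact control group and scattered cases, possibly in several clusters. A test of multivariate dispersion addresses this prediction directly, since PERMANOVA alone does not distinguish greater spread from a shift in average composition.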